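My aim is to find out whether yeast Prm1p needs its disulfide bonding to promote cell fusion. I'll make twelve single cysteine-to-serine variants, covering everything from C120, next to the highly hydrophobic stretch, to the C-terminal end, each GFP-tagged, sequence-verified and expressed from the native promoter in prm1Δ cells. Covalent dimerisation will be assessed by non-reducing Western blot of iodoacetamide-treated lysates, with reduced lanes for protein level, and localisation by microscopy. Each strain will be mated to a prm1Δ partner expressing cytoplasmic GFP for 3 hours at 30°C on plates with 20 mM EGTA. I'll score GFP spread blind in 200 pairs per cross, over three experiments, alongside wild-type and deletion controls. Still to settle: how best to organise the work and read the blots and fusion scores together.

Run the panel as planned, and judge each variant on covalent dimer, protein level, localisation and fusion together. The informative variants are those that lose the dimer while remaining abundant and correctly localised. If these fuse like the deletion, that supports a requirement for disulfide bonding. If they fuse like wild type, the covalent link is dispensable under these conditions.

This reading works because iodoacetamide limits disulfide rearrangement after lysis, while the reduced lanes and microscopy identify variants that are simply degraded or retained in the ER. The prm1Δ partner cannot supply working protein, and EGTA widens the gap between the controls. Serine could have a local effect at C120, so agreement between separate dimer-deficient variants is stronger evidence than any one alone. A variant that keeps its dimer may still have lost an internal or redundant bond.

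Blot and image pheromone-treated cells first, then run coded matings with both controls in every batch. Calculate dimer fraction and percentage fusion per experiment, treating the three experiments as the replicates, and plot one against the other.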